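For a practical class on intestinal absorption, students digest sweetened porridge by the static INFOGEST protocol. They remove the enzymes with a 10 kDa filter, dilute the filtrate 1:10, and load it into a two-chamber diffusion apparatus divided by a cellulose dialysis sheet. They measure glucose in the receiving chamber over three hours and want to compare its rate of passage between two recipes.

Keep the 10 kDa preparation and compare the rates as usual.

**Question 1. When would that filter be inadequate?**

On Caco-2 monolayers, its filtrate can cause leakage despite normal viability, making 3 kDa preferable. Reports are mixed, so check electrical resistance whenever you use cells.

**Question 2. Why is it adequate here?**

The divider is cellulose, which has no cell junctions to disrupt.

**Question 3. How are the recipes compared?**

Plot cumulative receiver glucose against time, divide each initial slope by membrane area, and report these as diffusion fluxes.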